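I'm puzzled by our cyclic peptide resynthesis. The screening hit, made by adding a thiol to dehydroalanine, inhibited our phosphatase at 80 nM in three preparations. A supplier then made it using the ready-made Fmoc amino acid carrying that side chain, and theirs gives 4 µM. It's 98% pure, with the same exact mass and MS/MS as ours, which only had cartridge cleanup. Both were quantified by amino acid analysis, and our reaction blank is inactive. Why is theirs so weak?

The supplier has probably made the weaker epimer. Thiol addition to dehydroalanine generally gives both L and D products, whereas their building block was presumably pure L. Exact mass, routine MS/MS and ordinary amino acid analysis won't distinguish them. If yours is roughly 1:1, the D form should inhibit at about 40 nM.

- Confirm which configuration they used, then run both samples separately and co-injected on a shallow HPLC gradient. I'd expect two equal-mass peaks in yours, with one matching theirs. Try another column chemistry if they coelute.
- Collect fractions across your whole run and assay them. If potency follows the other equal-mass peak, order the D version.
- If activity lies elsewhere, suspect a peptide-derived impurity, which could survive cartridge cleanup and be absent from your blank. Residual dehydroalanine peptide is the main candidate, particularly if the phosphatase has a catalytic cysteine. Test that precursor directly, with and without 30 minutes of preincubation.

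If the D building block is hard to source, purify the active isomer from your own reaction. Keep the supplier's batch as a control, though just 2% of the potent epimer would give about 2 µM, so even its weak activity could come from trace epimerisation.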